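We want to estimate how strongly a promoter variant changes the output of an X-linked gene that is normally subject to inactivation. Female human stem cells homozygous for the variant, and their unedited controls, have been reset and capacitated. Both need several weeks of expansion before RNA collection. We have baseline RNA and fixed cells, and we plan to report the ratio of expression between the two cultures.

The usual approach attributes the whole ratio to the variant, but this assumes that both cultures keep one X equally silent.

Let an active allele produce a units of RNA. Suppose a fraction e of cells undergoes erosion, restoring a fraction r of the second allele's output. Mean expression is then (1 − e)a + ea(1 + r) = a(1 + er). The measured ratio therefore equals the true ratio multiplied by (1 + e₁r₁)/(1 + e₂r₂). Since r is unknown, keep e small.

To do so, bank both cultures, expand in E8 and harvest early. XAF (XAV939, Activin A, FGF2) prolongs Wnt inhibition, yet erodes faster and can lose XIST within two months. Evidence is sparse, so verify this with a split batch.

Estimate e at baseline, three weeks and harvest as the fraction of nuclei lacking both XIST and H3K27me3 domains while showing biallelic XACT. Counting XACT alone inflates e, because freshly inactivated chromosomes can retain it. Before reporting the ratio, confirm single-allele transcription of your gene by nascent RNA-FISH.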